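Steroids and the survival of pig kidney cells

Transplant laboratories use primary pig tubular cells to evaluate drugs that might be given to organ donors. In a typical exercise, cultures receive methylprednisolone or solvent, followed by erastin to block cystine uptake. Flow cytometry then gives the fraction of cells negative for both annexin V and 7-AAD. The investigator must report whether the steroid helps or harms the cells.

The answer may depend on when the cells are counted. In human tubular cells, the related steroid dexamethasone can increase early death yet leave more survivors some eight hours later. Its depletion of glutathione appears to be outweighed by receptor-dependent ferritin induction and a fall in reactive iron. This explanation is correlative and rests on one line, so pig cells and methylprednisolone need their own test.

Hold pretreatment constant and sample from the onset of death through extensive loss of controls. At every time, calculate within each cell preparation:

R = viable fraction with steroid and erastin / viable fraction with solvent and erastin.

Report a reversal only if R moves from below 1 to above 1 and treatment interacts with time. Avoid relying on area under the curve or time to half-maximal death, since either can conceal opposite effects.

Measure glutathione, ferritin heavy chain and labile iron in both phases, including cultures given steroid alone. Ferritin can rise while cells are still sensitized, so it cannot demonstrate benefit. To test causation, ask whether restoring iron removes any late advantage.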